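A hasty reader would conclude that lidocaine releases the peptide CGRP from mouse nerves without help from the channels TRPA1 and TRPV1, since at 30 mM, nerves lacking both still respond. Yet at 10 mM both are needed. The higher dose recruits another mechanism.

Likewise, bacteria with a type I-F1 CRISPR system can resist M13 phage without their DNA-degrading enzyme, because target binding alone protects them. In both cases, a second way of producing the signal conceals a working component.

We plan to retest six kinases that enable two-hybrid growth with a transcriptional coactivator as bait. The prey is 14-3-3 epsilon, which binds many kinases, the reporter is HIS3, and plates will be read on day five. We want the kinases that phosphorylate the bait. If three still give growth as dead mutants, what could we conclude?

Growth, like peptide release or phage resistance, doesn't reveal how it arose, so a substitute mechanism could hide the loss of catalysis. The probable substitute is the kinase bridging bait and prey. Rejecting those three could lose real bait kinases, because dead-mutant growth leaves phosphorylation open.

1. Drop only irreproducible or prey-independent hits. Label the three "activity not required in yeast; phosphorylation undetermined".
2. For every remaining hit, co-express bait in mammalian cells with active kinase, dead kinase or empty vector, at comparable levels.
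3. Immunoprecipitate the bait and divide its phosphoprotein stain signal by its total protein signal.
4. Pull down bait with immobilized prey, normalising to input.
5. Advance kinases whose active form raises both measures above both controls, beyond replicate variation.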